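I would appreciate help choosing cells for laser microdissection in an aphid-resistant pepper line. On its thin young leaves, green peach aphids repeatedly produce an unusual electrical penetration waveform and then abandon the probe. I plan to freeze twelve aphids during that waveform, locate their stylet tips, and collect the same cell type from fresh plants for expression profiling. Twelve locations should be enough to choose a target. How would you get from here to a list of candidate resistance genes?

Your gene list depends on choosing the right cell, so secure those locations first. Nitrogen poured onto an aphid tends to carry it off, stylets included. Instead, have each aphid feed hanging under the leaf, and flood the upper face while your waveform is still running, so that the blade takes the impact.

Twelve freezes would probably leave only four to six with stylets embedded. Schedule 24 to 36, plus extras for dissection losses. This advice reflects experience on melon, so pilot it on pepper. Select cells for profiling using only clearly visible tips.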